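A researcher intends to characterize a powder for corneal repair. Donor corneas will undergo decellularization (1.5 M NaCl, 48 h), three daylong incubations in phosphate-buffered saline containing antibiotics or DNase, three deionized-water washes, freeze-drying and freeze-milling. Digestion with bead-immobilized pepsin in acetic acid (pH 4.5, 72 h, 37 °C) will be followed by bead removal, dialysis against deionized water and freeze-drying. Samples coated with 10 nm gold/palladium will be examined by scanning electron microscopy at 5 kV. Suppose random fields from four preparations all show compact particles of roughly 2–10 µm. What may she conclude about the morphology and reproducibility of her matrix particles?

Scanning electron microscopy shows shape and size without identifying composition, so it is reasonable to ask whether compact particles could be dried salt. For that to explain every field, a substantial mass of salt would have to survive processing. The 1.5 M NaCl is exchanged out during three days in buffered saline, and the saline is then removed by three water washes. After digestion, dialysis against deionized water removes remaining small ions, including acetate, and residual acetic acid is volatile during freeze-drying. Each exchange dilutes the salts many times over, while the matrix is retained. Inorganic residue is therefore not a credible source of the dominant particle population.

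The imaging conditions also suit the question. A 10 nm coating adds only about 1% to the diameter of the smallest particles, and 5 kV gives good surface detail on coated biological material. Random fields guard against selecting attractive examples, and four preparations test whether the result recurs from batch to batch.

She may conclude that her process reproducibly yields compact corneal matrix microparticles measuring roughly 2–10 µm in the dry state, with consistent morphology across all four preparations. She should report this with representative images and a size distribution for each batch.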